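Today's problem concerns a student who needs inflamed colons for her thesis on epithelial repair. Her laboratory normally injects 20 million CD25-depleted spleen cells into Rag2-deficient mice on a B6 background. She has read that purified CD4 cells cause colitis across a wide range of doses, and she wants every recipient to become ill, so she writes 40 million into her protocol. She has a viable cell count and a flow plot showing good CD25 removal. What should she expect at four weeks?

The quick prediction, equal or worse colitis, probably has the direction wrong. Her mice may gain weight and stay well for months. The starting proportions mislead because regulatory T cells, or Tregs, are rebuilt in the host, partly by conversion of conventional cells. Protection takes a large conventional CD4 pool, B cells and residual CD25−Foxp3+ cells together. Purified CD4 transfers lack the B cells, so they still cause disease at 6 to 10 million.

Here is what she should do. First, she stains the inoculum for CD4, CD25, Foxp3 and CD19, and multiplies each fraction by the viable cells injected. About 6 million conventional CD4 cells can protect, given 10 million B cells and residual Foxp3+ cells at around 1% of CD4 cells. If her preparation is 15% conventional CD4 cells, her dose lands right there.

Second, and most important, she aims for about 3 million CD4+CD25− cells, which means roughly 20 million splenocytes.

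Third, if she needs more T cells, she depletes B cells or purifies CD4 cells. Sorting out Foxp3+ cells with a reporter works too, but mice may then die before four weeks.

Fourth, she pilots any new dose alongside the old one, with histology fixed near day 28, since protected mice may never reach a humane endpoint.

Fifth, she measures Foxp3+ cells among blood CD4 cells on days 14 and 28. By the later bleed, roughly 3 to 4% suggests disease and 8 to 9% suggests protection, though these are only guides.

Sixth, she confirms protection in colon sections. Weight gain and plentiful total Tregs can coexist with severe colitis when converted Tregs are few, and congenic markers let her track those.

Remember that the evidence is limited and intermediate doses are unmapped. Her microbiota and depletion efficiency may move the threshold, which is why she needs the pilot.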